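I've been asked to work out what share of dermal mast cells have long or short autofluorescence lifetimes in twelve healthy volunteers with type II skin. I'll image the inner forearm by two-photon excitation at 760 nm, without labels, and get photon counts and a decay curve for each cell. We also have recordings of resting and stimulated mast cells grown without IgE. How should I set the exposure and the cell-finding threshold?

I should set both in living skin, using the long-lifetime cells. Our cultures would mislead me: their lifetimes roughly carry over, but their brightness order reverses. In dermis, presumed mast cells with short lifetimes are about two and a half times brighter, so picking bright spots may undercount the others.

I'll run a pilot near capillary loops, 80–120 µm down, with 40–50 mW matched to depth, 6.8-second frames and 7×7 binning. I want granular cells about 10 µm across, including faint ones in collagen gaps. After a two-exponential fit, I'll group by amplitude-weighted mean lifetime, starting above 1,000 ps and below 800 ps and checking my distribution.

The key check is whether the dim group's counts, at matched depth and power, run down to threshold or background. Merely passing proves nothing, since every cell I find passes.

If they sit well clear, I'll keep the settings. Otherwise I'll try a lower threshold at the same power, though that isn't proven to recover mast cells. I'll vet additions by size, shape, granularity and lifetime, and report shifting fractions as setting-dependent.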